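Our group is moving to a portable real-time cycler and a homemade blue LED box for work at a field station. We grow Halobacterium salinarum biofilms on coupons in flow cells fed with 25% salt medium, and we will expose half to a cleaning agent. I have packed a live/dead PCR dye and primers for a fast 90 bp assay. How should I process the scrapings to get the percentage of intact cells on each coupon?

Change the sample preparation and the primers before you leave. On any cycler, propidium monoazide (PMA) underperforms in brine, and the S-layer seems to impede it further, so your cleaner would look too weak.

1. Choose a product near 580 bp. Even well-prepared dead cells shift only about three cycles with one as short as yours.
2. Pellet the scrapings and gently disperse them in 2 M NaCl, 25 mM KCl and 15% sucrose. The sugar protects live cells, but go no lower in salt.
3. Allow 10 minutes in 20 mM EDTA, the biofilm dose, checking that live rods turn spherical. Skipping this limits suppression to around six cycles.
4. Split, add 100 µM PMA to one half, and hold both in darkness for 10 minutes. Illuminate on ice for 40 minutes, lyse in water, and amplify.
5. Calculate percent intact as 100 × 2^−(sample shift − live shift), where each shift is Ct with PMA minus Ct without.

Tune your lamp until killed controls (70°C, 10 minutes) shift at least ten cycles and live ones hardly move. Cleaner-stressed survivors may tolerate EDTA poorly, so cross-check by live/dead microscopy beforehand.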